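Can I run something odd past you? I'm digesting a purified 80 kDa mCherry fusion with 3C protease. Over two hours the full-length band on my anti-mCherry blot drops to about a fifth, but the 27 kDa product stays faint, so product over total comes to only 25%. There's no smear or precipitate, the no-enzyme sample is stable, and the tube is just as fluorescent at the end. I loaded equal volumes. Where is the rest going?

Most likely it is still in the tube, and the blot is under-reporting it. Free mCherry can give far less signal per molecule than its parent fusion, even as a sharp, linear band, so product over total can badly underestimate cleavage. Passing through the membrane or washing off is a plausible cause, but not a certain one. The loss of full-length band suggests that digestion is really nearer 80%.

The quickest check is to run the digest and no-enzyme control on a Coomassie gel. Look for the roughly 53 kDa partner too, and expect the mCherry band to be about half as strong, since staining follows mass. Your 3C may run near either product, so include an enzyme-only lane. Alternatively, load unheated samples and image mCherry fluorescence in the gel, which avoids both transfer and antibody.

If the product is plentiful there, try 0.2 µm PVDF, 20% methanol without SDS, and a shorter transfer. A second membrane behind the first will reveal blow-through. If it transfers well but stays faint, the antibody may recognise the free protein less well, so try another, or blot for the partner. Boiling also splits mCherry at its chromophore, so check for smaller fragments and heat more gently.

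For now, calculate cleavage from the loss of full-length protein against the no-enzyme sample, using a dilution series to confirm that the signal is linear. To use the band ratio, blot equal amounts of fully digested and undigested protein together, and divide the product signal by the undigested signal to get k. The cleaved fraction is then product/(product + k × full-length). If you need complete digestion, add more 3C or leave it overnight at 4°C.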